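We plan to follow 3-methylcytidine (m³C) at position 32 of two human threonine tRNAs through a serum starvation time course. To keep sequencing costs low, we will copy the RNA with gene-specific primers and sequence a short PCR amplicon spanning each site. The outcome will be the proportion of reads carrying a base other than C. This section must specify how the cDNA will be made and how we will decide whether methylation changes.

Reverse transcription will use ProtoScript II, and only mismatches that fall after AlkB demethylation will count as m³C. A cDNA that ends at the modification lacks the second primer site, so every stop costs us an observation. HIV-1 reverse transcriptase might seem attractive for its high error rate, but on synthetic m³C RNA it stops more often without yielding more mutations. ProtoScript II also detects nearly all established sites in human tRNA libraries.

1. About two-thirds of each RNA sample will be treated with AlkB D135S for two hours at 25 °C. The remainder will be divided into untreated replicates.

2. All portions will be copied with ProtoScript II in its supplied buffer, with 1 mM dNTPs, 10 mM DTT and RNase inhibitor, for one hour at 42 °C. We will keep these conditions together, because although the enzyme probably accounts for the advantage, the reaction conditions could be responsible.

3. PCR primers will flank position 32 without covering it. The enzyme ranking comes from one synthetic context, and the tRNA performance applies to adapter-ligated libraries, so we will spike in a distinguishable m³C oligo before splitting the RNA to check that our amplicon format recovers the signal.

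4. Mutation rate will be calculated as non-C calls divided by coverage, and AlkB sensitivity as 1 − (treated rate / untreated rate).

5. Provisional cutoffs will be at least 20 reads, 20% mutation and 50% sensitivity. We will finalize them after examining replicate agreement and background at unmodified cytidines between the primers.

6. Sites that qualify in fed cells will be followed through every time point.

Because we will have no calibration curve, we will report reproducible shifts in AlkB-sensitive mutation rate as relative changes in methylation.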